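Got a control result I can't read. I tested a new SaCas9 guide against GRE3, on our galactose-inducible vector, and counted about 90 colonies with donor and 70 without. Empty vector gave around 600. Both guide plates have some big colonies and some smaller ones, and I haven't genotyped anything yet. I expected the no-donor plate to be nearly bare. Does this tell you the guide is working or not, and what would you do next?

The guide is probably cutting, assuming equal DNA amounts and galactose plates, because it removed nearly 90% of your colonies. However, 90 versus 70 is too close to show donor repair. No-donor survivors are common and usually reflect poor induction, defective plasmids or end-joining mutations. Check your map too. If SaCas9 and the guide each have a GAL1 promoter, the two can recombine, probably deleting editing machinery and giving big, unedited colonies on both plates.

I'd restreak and genotype eight large and eight small donor colonies, plus four without donor, using primers outside the homology arms. Record sizes first, and with two GAL1 promoters, expect more edits among the small ones.

If any are correct, carry on. Indels mean cutting works but repair needs help, so check that the donor destroys the target site and use more, around 1 to 2 µg. Intact wild type suggests escape, so sequence the plasmid and try overnight liquid induction after raffinose growth. Failing that, switch to another guide with an NNGRRT PAM.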